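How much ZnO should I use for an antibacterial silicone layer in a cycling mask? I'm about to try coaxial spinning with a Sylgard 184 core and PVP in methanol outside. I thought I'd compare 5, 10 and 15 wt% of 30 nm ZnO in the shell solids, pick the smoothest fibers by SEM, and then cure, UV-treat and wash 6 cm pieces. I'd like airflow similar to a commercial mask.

All three loadings will leave you with next to no airflow. SEM won't help you choose, because the fibers look smooth and bead-free while the shell is present. You would also lose a large share of your ZnO in the wash.

Put the particles on afterward. More of them stay, and although the fibers still fuse somewhat, airflow changes little in most mats.

1. Spin with only PVP in the shell solution, collecting at 100 °C.
2. Keep the mat at 100 °C for 24 more hours.
3. Rinse it three times with 5 mL of ethanol.
4. Submerge each piece in 9.1 mL of isopropanol containing 0.108 mg/mL ZnO.
5. Apply 365 nm light at 5 mW/cm² for two hours.

That supplies about 4 wt%, enough to kill bacteria under UV. Piling on more has drawbacks, including aggregates from 22 wt% upward.

Measure fully washed pieces beside several blanks, since even plain mats vary a lot. Take those reaching 80–180 L/(m²·s) at 100 Pa forward to separate antibacterial and particle filtration tests.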